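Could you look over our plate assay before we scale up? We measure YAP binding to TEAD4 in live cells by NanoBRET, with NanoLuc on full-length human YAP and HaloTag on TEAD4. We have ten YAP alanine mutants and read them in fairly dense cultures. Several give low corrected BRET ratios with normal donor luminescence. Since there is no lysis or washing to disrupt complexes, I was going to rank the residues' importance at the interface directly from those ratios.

That ranking could put a residue near the top merely because its mutation increases YAP inhibition. Phosphorylation at S127 favours retention in the cytoplasm, away from TEAD4, and could lower BRET without dimming the donor. I don't know that your mutants do this, but you can check.

1. Verify the numbering, then add S127A to each mutant. Together with wild type and S127A alone, you will have 22 constructs.
2. Read them together at matched cell density and donor and acceptor expression.
3. Immunoprecipitate YAP from parallel cultures and divide phospho-S127 by total precipitated YAP. Use S127A to confirm antibody specificity.
4. Express each single's BRET relative to wild type and each double's relative to S127A, which may raise the signal unaided.

Where phosphorylation climbs and the double recovers, label the effect probably regulatory. Partial recovery may reflect both regulation and contact. Rank the defects that persist on both backgrounds, after checking for structural disruption. YAP has other regulatory sites, so follow up any whose phosphorylation rises as BRET falls, and measure transcriptional output separately.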